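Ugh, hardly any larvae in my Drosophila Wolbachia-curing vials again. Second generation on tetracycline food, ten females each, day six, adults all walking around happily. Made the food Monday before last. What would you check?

My bet is too much tetracycline, which cuts fertility and slows larvae while adults look fine. Check the food under a scope for eggs:

- Few eggs suggests drug stress or dry food. Make a fresh batch and add yeast paste.
- Unhatched eggs suggest unmated females, poor male fertility or incompatibility. Check that males are present and from the treated line, since infected stock males can be incompatible with cured females.
- Tiny or dead larvae suggest toxicity. Recheck your dilution (0.25 mg/ml is usual) and try 0.1.

Split the adults between fresh plain and fresh tetracycline food today, keeping the old vials for stragglers. If both produce larvae within three days, blame the old batch. If only plain food works, rest them a generation and PCR the offspring, as they may already be cured.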